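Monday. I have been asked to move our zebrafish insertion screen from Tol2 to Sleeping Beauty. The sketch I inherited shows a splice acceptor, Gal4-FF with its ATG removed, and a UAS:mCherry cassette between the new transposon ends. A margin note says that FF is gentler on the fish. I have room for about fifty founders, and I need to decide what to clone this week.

Changing transposons leaves Gal4 dependent on fusion to an endogenous protein. Expressed that way, FF may be too weak to see, and my fifty founders could yield nothing. The toxicity behind that margin note comes from overexpression and has not been evident with VP16 trap fusions. I will build Gal4-VP16 as my default.

The evidence covers only one backbone, so I will inject both versions, with and without transposase, and image them at three days with identical settings. If FF is dimmer, I will drop it before raising anyone.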